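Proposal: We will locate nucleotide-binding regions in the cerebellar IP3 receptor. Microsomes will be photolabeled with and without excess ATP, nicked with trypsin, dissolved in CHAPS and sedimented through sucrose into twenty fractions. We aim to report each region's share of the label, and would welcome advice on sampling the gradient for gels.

Review: Nonspecific labeling is the usual objection, but your ATP competition covers that. My concern is that a separation stands between the sample and a claim about all of it. When recovery depends on a property that varies among the pieces, the survivors misrepresent the whole. Geneticists who keep only sites read in nearly every genome underestimate diversity, because variable sites fail most often.

Here, reaching the receptor peak requires staying attached after cleavage. A labeled region that lets go would be undercounted there, and the others overcredited. Digested ryanodine receptor can sediment normally while leaving a heavily labeled fragment near the top. For your receptor this is only a suspicion, so test it.

Run all twenty fractions and the pellet on gels for label and protein, alongside an undigested gradient. Identify competable bands by mass spectrometry, since other ATP-binding proteins will also be labeled. Sum each receptor fragment's competable signal across the gradient, correcting for the proportion loaded. Finally, load a labeled digest of purified receptor directly, and look for bands that your peak lacks.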